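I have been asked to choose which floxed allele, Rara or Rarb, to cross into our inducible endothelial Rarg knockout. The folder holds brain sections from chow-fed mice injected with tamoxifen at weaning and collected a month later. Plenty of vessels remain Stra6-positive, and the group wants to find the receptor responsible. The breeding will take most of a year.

Before choosing, I need evidence that a second receptor contributes at all. Chow switched Stra6 on while RARγ was intact, and that expression may linger for weeks, so later collection is no sure fix. I will keep our next litters vitamin A-free from embryonic day 14, inject at four weeks, refeed at five, and collect at six alongside littermates left depleted. If controls regain Stra6 and knockouts stay low, induction gives me no reason for the cross. If knockouts also rise despite verified deletion, another receptor becomes worth pursuing. Maintenance remains a separate question.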